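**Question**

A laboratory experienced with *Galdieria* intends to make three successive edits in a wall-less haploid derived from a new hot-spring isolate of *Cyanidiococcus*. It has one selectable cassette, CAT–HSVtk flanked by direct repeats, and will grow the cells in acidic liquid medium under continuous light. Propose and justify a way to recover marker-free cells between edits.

**Model answer**

The laboratory's experience comes from one genus, while the selection must operate in another. A drug and marker that are lethal together in one host may only retard a relative. Because spontaneous loss of a marker is rare, continued division of the remaining cells can conceal it entirely.

The familiar choice, ganciclovir, is effective in *Galdieria partita* but only slightly inhibitory in CAT–HSVtk *Cyanidiococcus yangmingshanensis*. The reason is unknown. The new isolate may well respond similarly, in which case its survivors would mostly retain chloramphenicol resistance, making selection of the second edit impossible.

The drug should therefore not be carried over from *Galdieria*. The first choice is 5-fluoro-2′-deoxyuridine, which in the characterised *Cyanidiococcus* background kills most marker-bearing cells within seven days at 10 µg/mL and spares wild type. As this isolate is new, expose both marked and wild-type cells to 0, 2.5, 5, 10, 20 and 40 µg/mL without chloramphenicol. Choose a dose that separates them at day 7, and keep incubating the apparently dead culture, taking day 21 as a guide for outgrowth. Before the next edit, verify clones by flanking and cassette-specific PCR and by renewed chloramphenicol sensitivity.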